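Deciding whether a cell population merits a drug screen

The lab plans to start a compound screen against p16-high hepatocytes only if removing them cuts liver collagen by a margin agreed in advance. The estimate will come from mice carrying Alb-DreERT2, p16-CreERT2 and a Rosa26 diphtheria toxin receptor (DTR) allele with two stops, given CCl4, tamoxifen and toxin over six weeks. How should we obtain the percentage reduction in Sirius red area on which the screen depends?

1. Breed Alb-DreERT2 plus DTR littermates that lack Cre. By four weeks of this regimen, mice with those two alleles have very mild fibrosis in zones 1 and 2, whether or not they carry the p16 driver. Cre plus DTR mice lack it, so using them alone could understate the benefit and cost us a worthwhile screen.

2. Pilot the entire six weeks, as a longer course could add to the background. Give a few Dre plus DTR mice CCl4 and tamoxifen, with toxin for half and vehicle for the rest. Include mice without Dre that receive CCl4, tamoxifen and toxin.

3. Code the slides and score Sirius red separately in each zone. Look for extra collagen in the carriers outside the pericentral injury, where a whole-section total could hide it.

4. Compare that excess with the reduction we expect. If it comes close and is worse with toxin than with vehicle, try a lower dose. Measure both fibrosis and target-cell clearance again, since a dose that spares the targets cannot answer our question.

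5. If the background appears, start with Dre plus DTR littermates as the main comparator, dosed with tamoxifen and toxin exactly like the ablation group. They share the extra fibrosis, which is reason to expect a fairer estimate. Choose them also if only one control is affordable.

6. Where cages allow, add Cre plus DTR mice and mice with both drivers but no DTR, on identical schedules. These help reveal effects of the other alleles and of the treatments themselves.

7. Calculate the percentage reduction as 100 × (C − A)/C, where A is mean stained area in the ablation group and C is that in treated Dre plus DTR littermates. Report its confidence interval and the zonal values, and commission the screen if this estimate clears the agreed margin.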